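"Inactive" is the hasty verdict on an extract that fails to switch on pigment genes in isolated pigment cells. Yet it may amplify a hormone normally supplied by neighbouring skin cells. Restoring a trace of that hormone, ineffective by itself, can uncover the effect.

A clear liver in a cholesterol-fed zebrafish larva can also deceive. Fatty darkening becomes reliable only after roughly two days of fasting, possibly because fat moves in from elsewhere. Each response depends on a second condition that the simplest test leaves out.

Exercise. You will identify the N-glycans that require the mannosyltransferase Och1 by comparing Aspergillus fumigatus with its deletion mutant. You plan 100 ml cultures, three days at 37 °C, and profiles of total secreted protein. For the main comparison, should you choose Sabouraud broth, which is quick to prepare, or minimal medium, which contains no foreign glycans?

Solution. Simplifying a system removes potential cues along with contaminants, and responses that need those cues vanish. Och1 is the factor under test, like the extract or the cholesterol, and the medium must provide the equivalent of the hormone or the fast. Otherwise the strains match and Och1 is wrongly dismissed.

Which medium does so must be learned by experiment, and the fish are no argument for starvation. The parent's Och1-dependent glycans are detectable in Sabouraud but not in minimal medium, probably because of differing expression.

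Choose Sabouraud, with minimal cultures alongside. Use one batch, process uninoculated broth, and include a constitutively complemented strain to show whether the enzyme works when expressed. Accept peaks that occur in the parent, are missing from mutant and blank, and return on complementation.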